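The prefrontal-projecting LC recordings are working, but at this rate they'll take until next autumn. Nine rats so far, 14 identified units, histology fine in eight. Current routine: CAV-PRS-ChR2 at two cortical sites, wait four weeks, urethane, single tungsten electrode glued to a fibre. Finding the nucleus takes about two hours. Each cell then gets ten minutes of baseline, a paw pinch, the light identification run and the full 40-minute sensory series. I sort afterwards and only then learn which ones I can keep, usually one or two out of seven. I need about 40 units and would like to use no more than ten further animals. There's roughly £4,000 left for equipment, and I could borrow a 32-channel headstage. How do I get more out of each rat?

Borrow the headstage and switch to a 32-channel silicon optrode, so each sensory series covers several cells. You need 2.6 units per rat, up from 1.6, which is realistic.

1. Check acquisition compatibility, then get quotes for two probes with dense sites spanning 300 to 600 µm. Enzymatic cleaning makes them reusable.
2. Locate LC with tungsten, starting from your eight confirmed tracks to shorten the search.
3. Insert the probe slowly and let it settle for 30 minutes.
4. Test light first, including 1 s pulses, moving on if nothing responds. Count consistently excited LC units even without short-pulse locking, and revisit earlier rejects: weakly expressing cells respond slowly, and LC cells appear to inhibit their neighbours. Evidence is mixed, so check that expression is noradrenergic and collision-test a few.
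5. Record the series, retag, then move beyond the recorded span.

Review the yield after two rats. If the probe disappoints, return to tungsten with online sorting and light testing first, reserving the 40 minutes for isolated, tagged cells.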